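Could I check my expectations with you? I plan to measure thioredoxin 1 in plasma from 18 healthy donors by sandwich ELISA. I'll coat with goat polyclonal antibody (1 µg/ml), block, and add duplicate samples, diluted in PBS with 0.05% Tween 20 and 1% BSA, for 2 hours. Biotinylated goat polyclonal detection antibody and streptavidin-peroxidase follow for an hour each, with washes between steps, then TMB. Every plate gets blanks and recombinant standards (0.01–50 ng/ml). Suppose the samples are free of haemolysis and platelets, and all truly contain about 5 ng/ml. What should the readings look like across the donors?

I'd expect an uneven set, with some donors near 5 ng/ml and others falsely high, possibly by several-fold or more.

My first thought was that equal concentrations should give equal readings, but both your antibodies are goat, and the diluent has no added animal IgG. Many healthy people have antibodies that bind ruminant immunoglobulins, and these can bridge capture and detection antibodies without any thioredoxin. Could that compete with the real signal? Plasma holds roughly 10 mg/ml IgG, about two million times your analyte by mass, so a tiny reactive fraction is enough. Tween and BSA won't reliably stop it. Your blanks and standards contain no plasma, so they'll look fine, and the duplicates will agree. I can't predict how many donors will be affected.

I'd preincubate the samples with excess nonimmune goat IgG or a heterophile blocker, and run each on wells coated with irrelevant goat IgG too. Once blocking works, those control wells should fall to background and the donors should cluster around 5 ng/ml.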